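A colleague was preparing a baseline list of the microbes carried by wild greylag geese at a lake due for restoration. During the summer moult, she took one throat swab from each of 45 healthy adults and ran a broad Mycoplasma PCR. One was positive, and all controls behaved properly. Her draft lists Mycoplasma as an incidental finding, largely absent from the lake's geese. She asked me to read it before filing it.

The mycoplasmas of geese are chiefly associated with the cloaca and reproductive tract, and a goose need not be farmed or ill to carry them there. In wild flocks, most birds can be positive at the cloaca while hardly any are positive at the throat. Her result is therefore compatible with widespread carriage. Good controls show that the assay worked, but cannot show that the swab reached the organisms.

The draft should say only that one of 45 greylag throat swabs was positive. For a usable baseline, she needs to return for cloacal samples.

At the next round-up, she should introduce a sterile synthetic swab gently, about 1–2 cm into the vent, and rotate it so that it rubs the wall instead of just picking up droppings. Conventional handling is reasonable, which means PCR-compatible transport medium, a cool box, and a freezer at −20 °C or lower by evening.

Each extract then needs a genus-specific 16S rRNA PCR with an internal amplification control, as faecal material can suppress the reaction. She should test positives for M. anserisalpingitidis first, followed by M. anseris, M. anatis and M. cloacale, and back up some M. anserisalpingitidis identifications with partial rpoB sequences. Where all four assays are negative, she should sequence the 16S product. Discarding those samples could drop an unnamed species from her list.

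The revised table should show the fraction of tested birds that were positive, with host species and swab site kept separate. It should make no claim about disease or transmission.

There is less evidence for greylags than for bean or greater white-fronted geese, and the gap may differ in live, moulting birds. With permission, she can check by sampling both ends of a subset and seeing whether cloaca-only positives outnumber throat-only positives.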